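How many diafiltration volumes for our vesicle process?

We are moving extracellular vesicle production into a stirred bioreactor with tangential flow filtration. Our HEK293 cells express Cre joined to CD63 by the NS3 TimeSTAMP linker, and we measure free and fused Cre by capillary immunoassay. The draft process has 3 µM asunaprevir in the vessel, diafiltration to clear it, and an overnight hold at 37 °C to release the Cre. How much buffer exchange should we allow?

Take asunaprevir out of the vessel altogether. Vesicles made with it remain almost wholly uncleaved after washing and days of warmth, so don't count on extra diafiltration. Without it you still get loading, apparently because the linker cuts slowly enough for some fusion to be packaged first.

Harvest around 48 hours after transfection and delete the hold, since isolation effectively fixes the cleaved fraction. The evidence is limited to western blots, so check free Cre per particle on your instrument against a small drug-treated culture. For more free cargo, consider a DnaB mini-intein linker (C1A, S155D).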